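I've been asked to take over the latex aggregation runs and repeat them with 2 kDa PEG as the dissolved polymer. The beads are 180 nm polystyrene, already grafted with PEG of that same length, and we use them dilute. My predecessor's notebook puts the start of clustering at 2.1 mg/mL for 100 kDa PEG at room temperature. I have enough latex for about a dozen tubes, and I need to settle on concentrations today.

My instinct is to adjust for coil size, but the hard-sphere formula would barely double the dose. Even overlap scaling would leave me well short, and I could spend all my latex on dispersed samples.

With grafted beads, I should allow 40–50 times the mass for short PEG. That puts me at about 85–105 mg/mL, with no extra molecular-weight factor. Perhaps the little coils enter the brush, though that remains a guess.

Mixing 1:1 from 200 mg/mL might miss onset, so I'll make 300 mg/mL. Seven tubes will go to 0, 40, 60, 80, 100, 125 and 150 mg/mL, at our normal bead concentration and 20 °C. The factor is poorly documented, so I'll save five tubes for narrowing the bracket or going higher.

I expect quick bulk separation, so I'll check for sediment before booking the microscope. Then I'll dilute one settled sample below onset to see whether it redisperses. The number I report will be the one I measure on these beads.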